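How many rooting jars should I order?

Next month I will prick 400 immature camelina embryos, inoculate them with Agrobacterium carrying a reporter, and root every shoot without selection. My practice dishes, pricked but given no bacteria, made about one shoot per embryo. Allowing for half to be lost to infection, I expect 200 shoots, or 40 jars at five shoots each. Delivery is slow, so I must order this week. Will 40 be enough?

Best answer: Order about 240. Your jar count depends on treating the practice yield as a ceiling, and in this tissue it may be well below the real yield. Inoculating pricked camelina embryos can give two to three times as many shoots as pricking alone, even though inoculation does little to unpricked embryos.

Use jars = embryos × shoots per pricked and inoculated embryo ÷ shoots per jar. Until you have measured that yield, allow three shoots, which gives 400 × 3 ÷ 5 = 240 jars.

The evidence for this boost is preliminary, so check it in your line. Set up at least three dishes of 20 embryos with pricking and real inoculation, alongside pricked-only dishes. Add pricked, mock-inoculated dishes to learn whether the media and handling are responsible. Give them all 150 mg/L Timentin and no hygromycin, and count shoots per starting embryo at ten weeks.

Buy the jars now, but count the main batch during elongation before filling them. If you later add selection, the allowance of three no longer applies.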